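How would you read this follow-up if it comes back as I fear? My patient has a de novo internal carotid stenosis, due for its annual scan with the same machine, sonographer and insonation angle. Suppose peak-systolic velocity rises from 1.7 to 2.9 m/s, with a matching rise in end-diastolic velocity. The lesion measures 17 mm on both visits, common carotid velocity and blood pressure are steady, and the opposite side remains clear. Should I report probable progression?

Yes, that result would suggest a tighter lumen.

A lesion's extent can complicate comparisons between long and short de novo carotid stenoses, because longer ones can show slightly higher velocities. That finding has no settled explanation and varies from lab to lab, so it needs checking locally before anyone corrects for it. Here you would be comparing one lesion with itself, at 17 mm on both occasions. A difference in length cannot account for the rise when there is no such difference.

Handle the scan in your normal way. Review both tracings for correct angle adjustment and sampling at the fastest part of the jet. Calculate the internal to common carotid velocity ratio, and apply your validated criteria to that, the systolic and diastolic readings, and the plaque's appearance. Ask about new neurological symptoms, which would make assessment urgent. Obtain other imaging if the grade is borderline or your treatment pathway requires it.

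If the tracings hold up, report probable progression with no discount for length, and refer the patient for vascular review.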